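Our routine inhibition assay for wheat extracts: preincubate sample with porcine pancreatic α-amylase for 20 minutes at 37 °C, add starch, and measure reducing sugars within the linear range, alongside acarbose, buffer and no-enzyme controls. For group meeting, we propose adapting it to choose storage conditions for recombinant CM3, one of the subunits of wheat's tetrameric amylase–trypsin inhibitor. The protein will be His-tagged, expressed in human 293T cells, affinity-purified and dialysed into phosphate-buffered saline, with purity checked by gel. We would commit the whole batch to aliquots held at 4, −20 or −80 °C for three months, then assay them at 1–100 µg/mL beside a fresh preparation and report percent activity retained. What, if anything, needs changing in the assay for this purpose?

Percent activity retained needs a fresh preparation that inhibits measurably, so I should check where that signal would come from. CM3 is roughly 16 kDa, making 1–100 µg/mL about 0.06–6 µM. Against amylase at the nanomolar levels I would expect, that is ample for a tight inhibitor. Twenty minutes should also be enough for binding at the upper doses.

Dialysis should remove imidazole, and the buffer and no-enzyme controls address background. The tag or mammalian glycosylation could affect function, though, and a clean gel would not reveal that.

More fundamentally, our wheat extracts contain assembled tetramers plus monomeric and dimeric inhibitors. This preparation contains one subunit. The tetramer's activity depends on CM3 associating with partners such as CM2 and CM16, which 293T cells will not supply. Even the complete tetramer tends to inhibit insect amylases better than mammalian ones. Inhibition by extracts therefore does not show that CM3 alone will inhibit the porcine enzyme, and acarbose only shows that the enzyme can be inhibited. A molar excess will not help if the binding surface is incomplete.

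I expect that perfectly intact CM3 could give little or no inhibition. After three months we would then be dividing noise by noise, with the whole batch committed and no way to rank the temperatures. The fresh comparator would reveal this only at the end, whereas checking now takes an afternoon.

I will propose testing fresh CM3 at 1–100 µg/mL before committing the batch, with matched dialysis buffer and an active wheat extract alongside. We keep the amylase readout only if inhibition is reproducible, dose-dependent and large enough to reveal a partial loss. Otherwise, we compare storage conditions by recovery of soluble, unaggregated protein on size-exclusion chromatography, and report that as physical stability.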